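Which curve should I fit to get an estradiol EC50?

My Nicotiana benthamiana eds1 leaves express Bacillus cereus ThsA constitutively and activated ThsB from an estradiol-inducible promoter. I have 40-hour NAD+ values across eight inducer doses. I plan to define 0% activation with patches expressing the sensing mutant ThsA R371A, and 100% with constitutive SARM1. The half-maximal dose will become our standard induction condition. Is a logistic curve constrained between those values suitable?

A logistic curve is reasonable, but your zero probably is not. R371A alters a domain that seems to keep ThsA switched off as well as detect signal, and in leaves it can cause SARM1-like death without ThsB. Your two anchors could therefore lie close together, inflating noise, making real responses negative and distorting the constrained EC50.

First compare R371A and wild type without any producer, at similar protein abundance, alongside empty vector and catalytically dead N112A. Read NAD+ at 40 hours and inspect the patches on days five to six. Extra depletion by R371A marks it as a gain-of-function allele. This behaviour is known from just one enzyme and host, but they are the ones you use.

For your zero, measure wild-type ThsA with catalytically dead ThsB at each estradiol dose. Calculate:

Response = 1 − (NAD+ with active ThsB / NAD+ with dead ThsB).

Check that fully induced ThsB alone leaves NAD+ unchanged and that your readings stay above the assay floor. Then fit the response against log dose, leaving both plateaus free.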